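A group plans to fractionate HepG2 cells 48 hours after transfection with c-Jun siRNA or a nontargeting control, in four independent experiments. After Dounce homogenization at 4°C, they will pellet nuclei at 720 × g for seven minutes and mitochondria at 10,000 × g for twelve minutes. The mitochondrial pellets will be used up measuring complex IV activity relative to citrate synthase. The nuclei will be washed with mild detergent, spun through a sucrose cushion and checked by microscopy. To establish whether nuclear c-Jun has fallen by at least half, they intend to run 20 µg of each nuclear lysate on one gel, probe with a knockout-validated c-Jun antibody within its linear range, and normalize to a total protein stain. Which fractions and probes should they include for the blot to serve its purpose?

The claim at stake is a comparison of nuclear c-Jun between two treatments, with a twofold drop as the criterion. It does not involve showing that c-Jun moves between compartments or resides in mitochondria. Additional fractions or markers are therefore useful only if they could change the reading of that comparison.

Contamination is the most relevant possibility, since a 720 × g pellet contains unbroken cells and debris as well as nuclei. Extra cytoplasmic protein in the knockdown samples would dilute c-Jun and exaggerate its loss. However, the detergent wash and sucrose cushion remove most of that material, and microscopy will reveal surviving cells. To create a twofold drop from nothing, contaminants would have to make up about half the loaded protein, selectively in the knockdown samples, across four experiments. That is implausible after this purification, and detecting a trace of tubulin or a mitochondrial marker would not alter the conclusion.

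The detergent could let some soluble protein escape from nuclei, but it is mild, much c-Jun is associated with chromatin, and both arms receive the same wash. Transfection reagents can stress cells and induce c-Jun, but the nontargeting control shares that exposure. Neither offers a convincing route to a large difference specific to the targeting siRNA.

The measurement itself is well supported. Knockout validation establishes the band's identity, the linear range makes its intensity ratios meaningful, and all eight samples fit on one gel. A total protein stain corrects for loading and transfer without assuming that any single reference protein is unaffected, so a lamin or histone probe would add little. Cytosolic lanes would address a different question, while mitochondrial lanes would consume material needed for the enzyme assays.

The group should run only the nuclear lysates, with the c-Jun antibody and total protein stain, as planned. This design can be trusted to measure the reduction, and the spread of the four paired ratios will show how firmly it reaches one half.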